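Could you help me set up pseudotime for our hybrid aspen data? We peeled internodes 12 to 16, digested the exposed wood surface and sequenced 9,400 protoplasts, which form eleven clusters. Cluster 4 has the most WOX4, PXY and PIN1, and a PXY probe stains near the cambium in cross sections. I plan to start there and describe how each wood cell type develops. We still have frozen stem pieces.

Cluster 4 may be ray parenchyma, an endpoint. Peeling removes most initials, while rays express all three markers and cross young xylem, so your staining fits either identity.

Laser-microdissect rays, vessels and fibers from the frozen pieces and sequence three replicates each. Correlate every cluster with these whole transcriptomes, and count shared upregulated genes (adjusted P below 0.05, at least twofold). Name endpoints where both measures agree, then seek origins among the remaining clusters.

Findings differ between labs, so check cluster 4 for the photosynthesis genes expected in rays, too.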